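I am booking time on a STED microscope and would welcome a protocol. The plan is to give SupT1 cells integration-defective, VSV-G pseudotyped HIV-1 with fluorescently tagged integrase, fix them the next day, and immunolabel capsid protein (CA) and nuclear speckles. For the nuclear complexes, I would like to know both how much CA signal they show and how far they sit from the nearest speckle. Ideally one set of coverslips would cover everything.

You will need two sets of coverslips. In SupT1 nuclei, CA is present but poorly accessible to antibodies, and higher resolution cannot recover a label that never bound. Good staining takes both the capsid-binding drug PF74 and methanol, although either would do in HeLa-derived TZM-bl cells. At the required dose, however, PF74 can move complexes out of speckles, which would spoil your distances.

1. Divide one infected culture at 22 hours. Give half 15 µM PF74 and half the same volume of DMSO for 2 hours. Don't assume that the 30-minute pulse used for TZM-bl cells will be enough.
2. Let the cells settle on coated coverslips toward the end of that period, keeping the drug or solvent present.
3. Fix both sets for 15 minutes with 4% formaldehyde.
4. Wash, and apply 0.5% Triton X-100 for 20 minutes.
5. Immerse in ice-cold methanol for 10 minutes. Skipping this leaves nuclear CA faint even after PF74.
6. Return to buffer, block, and label with your primary antibodies and STED-compatible secondaries.
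7. Collect stacks at fixed settings. Define three-dimensional objects from integrase, so that CA brightness does not decide which ones get measured.
8. Divide each object's background-corrected CA signal by the mean for virions stuck to the glass in the DMSO set.
9. Count integrase objects per nucleus in each set. Whether PF74 makes spots disappear is disputed, and a drop would mean that you may be measuring a selected group.

Expect strong nuclear labeling after the combined treatment. Do not convert it into CA per capsid or take it as proof of an intact shell, since several capsids can share a spot and the drug can open them.

Report CA signal from the PF74 and methanol set, and measure integrase-to-speckle distances in the DMSO set.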